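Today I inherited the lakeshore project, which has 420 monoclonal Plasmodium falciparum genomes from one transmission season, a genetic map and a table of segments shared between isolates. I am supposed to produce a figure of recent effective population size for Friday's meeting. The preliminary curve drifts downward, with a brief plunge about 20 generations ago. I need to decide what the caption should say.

That plunge could partly come from immediate relatives, even with perfect calls. Dropping segments younger than 1.5 generations largely flattens such IBDNe dips in simulations, but I cannot age mine. Moving to 4 cM would keep those long segments and damage the older estimates, so I will use hmmIBD at 2 cM.

I will divide each pair's sharing by map length and prune at 0.5, 0.35 and 0.2. This proxy is unvalidated and labs disagree about the effect, so I will check both in matched simulations, watching for inflated recent sizes. My caption will give the trend and mention a possible kinship artifact.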